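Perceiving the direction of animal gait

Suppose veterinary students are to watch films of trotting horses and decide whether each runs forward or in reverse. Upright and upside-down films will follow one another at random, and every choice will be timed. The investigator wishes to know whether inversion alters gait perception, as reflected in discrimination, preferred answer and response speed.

One random sequence cannot settle all three. For talking faces, upright presentation improves discrimination whether orientations are intermixed or separated, yet its "forward" bias and slight speed benefit are evident only when intermixed. Whether intermixing causes this, and whether gait behaves similarly, remain open.

Therefore, assign half the students at random to separate upright and inverted blocks, balancing which comes first. Hold films, trial numbers and exclusion rules constant. Test the arrangement-by-orientation interaction for criterion and log response time, and report any difference that reliably diminishes as dependent on the design.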